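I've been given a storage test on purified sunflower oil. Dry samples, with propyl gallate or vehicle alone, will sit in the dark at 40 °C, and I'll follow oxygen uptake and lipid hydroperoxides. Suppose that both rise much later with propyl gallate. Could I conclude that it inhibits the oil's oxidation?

I'm interpreting a scavenger's effect, so I should ask whether it merely swaps one active species for another. That probably happens in starved U2OS cells, where propyl gallate seems to turn superoxide into signalling H₂O₂, and increases filopodia. There I'd need catalase, peroxide on fed cells, and a check that catalase cancels the increase.

That reversal requires a superoxide supply and something that responds to the peroxide. Dry oil oxidises through a lipid radical chain, which is just what propyl gallate interrupts, donating hydrogen and leaving a comparatively unreactive radical. The ordinary reading holds. I'll run the test as planned, compare the lag times, and report a longer lag as inhibition.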